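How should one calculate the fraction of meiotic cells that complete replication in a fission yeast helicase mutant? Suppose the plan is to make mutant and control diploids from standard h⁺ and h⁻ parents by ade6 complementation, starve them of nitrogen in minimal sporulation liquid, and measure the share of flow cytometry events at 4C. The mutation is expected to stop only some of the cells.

Let m be the fraction of events that are single cells entering meiosis, and r the fraction of those that have replicated. Let b be the fraction of all remaining events, including fused pairs, that fall at 4C. The measured 4C share is then

F = mr + (1 − m)b.

One measurement cannot determine three unknowns. With b = 0, a value of F = 0.7 fits either m = 1 and r = 0.7, a partial block, or m = 0.7 and r = 1, no block at all.

We cannot assume m = 1, because even wild-type ade6 diploids can include cells that mate or fail to express both mating types. Instability of mat1 is the likely cause, and their frequency is not established.

Since F approaches r as m approaches 1, make the population more uniform. Take nonswitching H1Δ17 P and M parents with different antibiotic markers linked to mat1. Mate them on malt extract, streak the next day onto yeast extract with both antibiotics, and pick double-resistant clones.

Synchrony is not assured, so sample until F levels off. Exclude clumps, and use that plateau to estimate r only if microscopy confirms that nearly all cells entered meiosis.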